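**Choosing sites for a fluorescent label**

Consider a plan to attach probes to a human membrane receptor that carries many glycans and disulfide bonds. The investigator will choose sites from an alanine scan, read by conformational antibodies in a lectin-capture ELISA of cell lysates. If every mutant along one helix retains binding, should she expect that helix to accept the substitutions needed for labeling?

She cannot yet count on it. In one similarly built viral protein, mutants that pass this ELISA can appear misfolded by flow cytometry of fixed, permeabilized cells. Her receptor may behave likewise, and neither assay is known to judge folding better. She should titrate the antibodies into the linear range against wild type, then test her intended sites in both formats, flagging mutants with all conformational antibodies below 50% of wild type. She should report results by format, favor sites that pass twice and check each labeled receptor's function before using it.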